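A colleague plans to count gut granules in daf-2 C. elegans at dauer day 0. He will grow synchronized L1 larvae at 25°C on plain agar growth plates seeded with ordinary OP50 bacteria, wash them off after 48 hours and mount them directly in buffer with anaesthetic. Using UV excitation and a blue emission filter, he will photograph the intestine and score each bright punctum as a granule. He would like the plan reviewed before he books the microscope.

The plan is sound, and the blue puncta can be read as gut granules.

There is a closely related experiment in which that reading fails. When daf-2 larvae eat C1-BODIPY-C12 from L1 at 25°C, the bright dye-labelled structures in the new dauers are predominantly lipid droplets. That pattern persists in stage-matched daf-2; glo-4 animals, which lack gut granules. Anyone who calls those structures granules and discards them loses real droplets.

His worms share the genotype, temperature and age, but they receive no dye at any point. The blue light he will collect under UV is the granules' own autofluorescence. A finding about where a fluorescent fatty acid accumulates has no bearing on that signal, and it does not imply that daf-2 dauers have no granules to count.

He can proceed in the ordinary way:

1. He should collect all plates at 48 hours, so that the animals are of comparable age.

2. He should mount them alive and image promptly, leaving out dead or damaged worms, whose blue fluorescence can spread through the intestine.

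3. He should find and focus each animal in transmitted light, which limits UV exposure and bleaching.

4. He should take stacks through the same intestinal region, holding illumination, exposure and section spacing constant and avoiding saturation.

5. He should subtract background, apply one detection threshold and count each punctum once, even if it spans several sections.

6. He should report granules per animal in that region, and state that they were detected by autofluorescence.

There is no reason to reclassify the brightest puncta as fat, and this routine count does not need an extra mutant strain to identify them. He should book the microscope and count the blue puncta as gut granules.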